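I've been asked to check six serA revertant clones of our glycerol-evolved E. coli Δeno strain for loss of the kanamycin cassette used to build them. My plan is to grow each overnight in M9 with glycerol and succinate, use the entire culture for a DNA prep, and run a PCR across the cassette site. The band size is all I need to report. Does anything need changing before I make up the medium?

The combination of serA revertants and glycerol makes me pause. When cells like these go from a glycerol and succinate preculture into a growth test on glycerol alone, some cultures take off with new mutations in the restored gene. A necessary mutation can then look dispensable. For that sort of test I would grow them on xylose and succinate beforehand.

These overnights, though, end up entirely as PCR template. I'm asking how far apart two primer sites are, and a suppressing point mutation can neither remove a cassette nor put one back. Even a tube full of suppressors would give the same band as the clone it came from. Changing the carbon source would buy me nothing, and neither would sequencing serA for this question.

What I do need is a cassette-bearing control to show the long product, a no-template control, and the expected length of the short product so that I can score the gel. I'll make up the glycerol and succinate medium as planned and inoculate all six tonight.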